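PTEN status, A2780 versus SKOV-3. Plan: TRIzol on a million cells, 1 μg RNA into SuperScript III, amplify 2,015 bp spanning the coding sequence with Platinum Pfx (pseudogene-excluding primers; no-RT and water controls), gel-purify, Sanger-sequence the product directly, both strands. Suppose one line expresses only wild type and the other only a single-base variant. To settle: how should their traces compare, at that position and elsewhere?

Direct sequencing reads the consensus of the amplified molecules, so each trace should reflect the predominant PTEN transcript in that line.

Reverse transcription or PCR could introduce a false base, but it would need to reach roughly 15 to 20% of the product to give a convincing secondary peak. With 1 μg of RNA supplying many templates and a proofreading polymerase, individual errors should stay far below that. The PTENP1 pseudogene could produce mixed peaks at several positions, but your primers exclude it, and the no-RT control checks for amplification from genomic DNA.

The practical limit is read length. A Sanger read gives roughly 700 to 900 good bases, so end primers alone will not cover 2,015 bp on both strands. Use internal sequencing primers to cover the approximately 1.2 kb coding region in both directions.

Under your supposition, each line should show one clean peak at the variant position: the reference base in one and the substituted base in the other, with the complementary change on the reverse reads. There should be no heterozygous double peak. Elsewhere, the readable sequences should be identical and remain in register, because a substitution causes no downstream shift. This establishes which sequence each line expresses, although cDNA alone cannot distinguish homozygosity from loss or silencing of the other allele.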